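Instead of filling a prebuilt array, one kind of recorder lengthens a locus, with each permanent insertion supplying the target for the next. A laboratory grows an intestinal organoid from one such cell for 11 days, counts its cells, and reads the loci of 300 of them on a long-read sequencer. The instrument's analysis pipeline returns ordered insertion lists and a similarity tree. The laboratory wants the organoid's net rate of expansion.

Since the locus only grows at one end, every ancestor's list is a prefix of each descendant's list. If a group shares m leading insertions, its ancestor had at most m. At insertion rate k, that suggests a date no later than roughly m/k.

Placing an unrelated cell in the group lowers m and pulls the date forward toward the founding. Many such errors would mimic an early burst of divisions. This is a plausible, unproven reason why refitting dates on a locked clustering tree can overstate growth more than twofold. It requires only order and permanence, so it applies to a lengthening locus too.

The remedy is to sample topology and dates together, using a sequential editing model suited to the locus and a birth-death-sampling prior starting 11 days before harvest. The cheap alternative is to scale an order-aware UPGMA tree by 11/(root height) and fit growth to those fixed dates, which assumes steady editing and omits tree uncertainty.

Leave the sampling fraction free, as its counted value can bias the fit. Report r, birth minus death, with an interval. Error sizes are unknown for this recorder, so test exp(11r) against the count and ln(2)/r against known organoid doubling times.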